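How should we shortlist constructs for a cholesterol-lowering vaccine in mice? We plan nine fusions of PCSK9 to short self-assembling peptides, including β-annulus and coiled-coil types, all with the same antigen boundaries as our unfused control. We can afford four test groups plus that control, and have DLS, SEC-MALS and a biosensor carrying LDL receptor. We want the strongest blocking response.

Best answer: People often worry that constructs carry different epitopes, but your shared boundaries take care of that. The risk lies in choosing a proxy to eliminate candidates before the real test. Any trait that is merely typical of positives will shut out the unusual ones. Water laboratories meet this when real Legionella isolates inexplicably grow without their supposedly essential cysteine and are dismissed.

With your equipment, the natural proxy is a particle peak. Demanding one could remove a winner and make assembly look indispensable.

An apparently monomeric fusion, even by both your sizing methods, can substantially outperform unfused antigen. How often is unknown, so record size without selecting on it. Remove only impure, precipitating, low-yield or nonbinding constructs. Compare receptor dissociation against the control at equal molarity, with about six repeats, since any slowing may be slight. Count slower release, or better lymph node retention at 72 hours, in a construct's favor without requiring either. Then fill your groups with different peptide types, apparent monomers included, and let blocking titers decide.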